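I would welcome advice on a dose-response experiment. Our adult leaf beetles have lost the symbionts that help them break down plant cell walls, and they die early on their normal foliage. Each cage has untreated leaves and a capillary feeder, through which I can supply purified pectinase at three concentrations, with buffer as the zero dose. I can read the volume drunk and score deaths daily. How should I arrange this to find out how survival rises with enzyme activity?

Your series raises edible protein along with activity. Because these beetles have trouble reaching the protein within leaves, even the little in a capillary could extend their lives. A rising curve alone would therefore not establish a catalytic effect. Here is what I would do.

1. Pair every active concentration with the same concentration of heat-inactivated pectinase and of an unrelated protein, such as ovalbumin. Keep the buffer group, and use identical additives everywhere. Check the volumes drunk so that you know the consumed masses match. Offer galacturonic acid to another group to see whether the product of digestion feeds them.

2. Budget for partial rescue by both inactive proteins. Start halfway between buffer and active enzyme at each dose, then explore higher and lower values. This expectation has a slender basis in larvae at one dose, so try your top concentration on a few cages first.

3. Power the closest comparison you care about. With expected surviving fractions x and y, you need about 7.85[x(1−x) + y(1−y)]/(x−y)² beetles per treatment for 80% power at two-sided α = 0.05. Separating 0.5 from 0.7 takes about 90. Scale that by 1 + (m−1)ρ for m beetles per cage with within-cage correlation ρ. If beetles are scarce, drop a concentration and keep the controls.

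4. Assay the heated material to confirm that it does nothing to pectin. Test the active material after a day in the capillary and in the guts of fed beetles.

5. Use Cox regression with a cage effect. At each dose, active against inactivated enzyme gives the catalytic benefit, and those contrasts form the curve you want. Ovalbumin against buffer gives the protein benefit. Inactivated enzyme doing better than ovalbumin warrants a search for leftover activity or impurities. Rescue by ovalbumin without rescue by galacturonic acid would suggest that pectinase helps by releasing what the cells contain.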